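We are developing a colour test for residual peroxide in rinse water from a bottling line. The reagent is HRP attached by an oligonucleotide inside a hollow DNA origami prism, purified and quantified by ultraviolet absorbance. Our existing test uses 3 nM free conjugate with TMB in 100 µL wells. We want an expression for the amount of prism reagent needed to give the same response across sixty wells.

Measure the rate per mole of prisms relative to free conjugate, and divide 3 nM by that ratio. The reason follows from what each measurement counts.

At fixed substrate concentrations, free conjugate at concentration E gives an initial slope v₀ = aE, where a is its activity per mole. DNA absorbance gives the concentration C of all prisms, whether occupied or empty. If each holds an average of n enzymes with activity b, their slope is v = nbC. Thus:

r = (v/C)/(v₀/E) = nb/a.

Equal slopes require C = E/r. Substituting prisms mole for mole silently assumes that nb = a. The measured ratio already contains occupancy, although it cannot separate poor loading from slower catalysis.

Nor can r be borrowed. Open tubes with four capture strands and unknown occupancy can give about 0.2 with oPD at pH 5, and less with TMB. Well-loaded closed cages can give nearly tenfold the free turnover with ABTS at pH 7.5. Results differ across laboratories for reasons still untested, so check your own reagent as follows.

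1. Make independent loadings with several capture strands per prism, since a single strand can cost about threefold in rate.
2. Take prisms without capture strands through the same loading and purification to reveal leftover enzyme.
3. Assay 0.3, 0.9, 3, 15, 30, 60 and 120 nM prisms beside 3 nM conjugate containing non-capturing origami. Match TMB, peroxide, pH, salts and solvent.
4. Calculate r from blank-corrected initial slopes in the range where slope is proportional to concentration.
5. Confirm that 3/r nM gives the desired colour at your reading time. Extra substrate is unlikely to repair a shortfall, because Michaelis constants tend to shift only moderately.
6. Allow (3/r) × 100 × 60/1000 = 18/r pmol. Add pilots and repeats, then divide by purification recovery to find the scaffold required.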